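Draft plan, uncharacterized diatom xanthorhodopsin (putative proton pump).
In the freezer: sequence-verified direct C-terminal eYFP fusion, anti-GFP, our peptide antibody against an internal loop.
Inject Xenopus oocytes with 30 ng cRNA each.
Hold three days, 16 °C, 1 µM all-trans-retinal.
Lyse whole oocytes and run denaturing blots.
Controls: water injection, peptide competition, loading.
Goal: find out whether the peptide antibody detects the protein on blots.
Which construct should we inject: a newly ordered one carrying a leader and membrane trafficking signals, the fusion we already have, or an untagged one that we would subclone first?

A diatom rhodopsin may well reach the oocyte surface poorly, which would matter a great deal for recording pump currents. Here, though, whole oocytes are being lysed, so protein in internal membranes goes into the sample along with whatever reached the surface. A leader and trafficking signals might raise the yield, but they would mainly solve a problem this blot does not have. With 30 ng of cRNA and three days of expression, detectable protein is a reasonable expectation, and the retinal should, if anything, help stabilize it.

Next I wonder what eYFP does besides report expression. It adds about 27 kDa, which moves the band to a predictable position. It could affect folding or crowd a nearby surface in the native protein, but the epitope is an internal loop and the sample is denatured, so masking is unlikely. Cleavage of the tag could give extra bands, which the two antibodies together would help identify. Removing the tag would cost subcloning time and leave a blank blot ambiguous between failed expression and a failed antibody.

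Whole-cell lysis also releases abundant yolk, which can distort lanes and attract nonspecific binding. Routine clearing of a detergent lysate handles most of that, and the water-injected oocytes will show any endogenous bands. Peptide competition adds evidence that binding depends on the intended sequence, while a matching anti-GFP band ties it to the expressed protein.

The handling step that could really cause trouble is heating. Boiling often aggregates proteins with seven transmembrane helices, leaving them at the top of the gel, whichever construct they came from.

Inject the eYFP fusion you already have, and denature the samples in SDS buffer at room temperature or 37 °C instead of boiling. A band of the same size with both antibodies, absent from water controls and lost from the peptide-antibody blot on competition, means the antibody works. A strong anti-GFP band at the fusion's size with no peptide-antibody counterpart means it does not detect the protein under these conditions.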